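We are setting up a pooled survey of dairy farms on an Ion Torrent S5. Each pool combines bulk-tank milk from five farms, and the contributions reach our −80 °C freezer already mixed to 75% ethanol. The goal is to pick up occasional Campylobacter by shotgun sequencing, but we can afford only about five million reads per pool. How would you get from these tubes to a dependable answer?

Your most useful step is to strip out bovine DNA before opening the bacteria. A whole-sample extract would spend most of the chip on cattle, and pooling dilutes a positive farm further. The preservative is no reason to skip this, because ethanol-exposed bacteria can retain enough DNA through host lysis and digestion to be enriched.

For each pool, sediment 4 mL at 16,000 × g and discard every trace of supernatant. Resuspend in 200 µL of PBS, run the HostZERO depletion, and only then bead beat. Plan for very little DNA.

Experience with preserved milk is narrow, so Campylobacter needs its own check. Spike one farm's milk before adding ethanol, pool it with four negatives, and process it both ways beside an entirely negative pool. Retain depletion if verified target reads become more frequent and separate cleanly from that negative. Five times the resulting reads per million is your expected count per pool.

Give each kit a sequenced blank, and consult it before believing any increase in Pseudomonadaceae or Burkholderiaceae.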